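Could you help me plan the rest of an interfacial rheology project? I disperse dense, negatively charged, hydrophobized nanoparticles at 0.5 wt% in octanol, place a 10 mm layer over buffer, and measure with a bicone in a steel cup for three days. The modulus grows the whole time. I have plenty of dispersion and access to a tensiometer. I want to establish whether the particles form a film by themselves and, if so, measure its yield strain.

First find out whether the particles are merely settling. The interface is probably negative and may repel them, but water entering octanol appears to weaken their repulsion for one another. Aggregates then sink onto the interface, where a bicone cannot tell them from a film.

Do not rely on a presaturated repeat. It exposes the particles to water from the start and may worsen the problem. A Stokes estimate for single particles also gives false comfort, because aggregates fall much faster.

1. Test settling against water content, which matters most. Leave dispersions for three days in dry, partly wet and saturated octanol, and in dry octanol over buffer. Use steel vessels and 10 mm of oil, since plastic tubes may hide the settling. Record haze and supernatant concentration at intervals.

2. Convert each loss into monolayers with N ≈ ΔcH/(0.6ρd). Here Δc is the mass lost per unit volume, H is oil depth, ρ is particle density and d is diameter. At your loading and depth, losing a fifth of a 30 nm silica would deposit roughly 200 monolayers.

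3. If wetter oil settles faster, begin with dried octanol and interpret only the period before appreciable deposition. Measure any yield strain within that window, because later sweeps would describe sediment.

4. Check adsorption independently by measuring pendant drop tension against a particle-free blank at several pH values. Include positively charged particles as a positive control if possible. A decrease supports adsorption once impurities are excluded, although unchanged tension cannot rule out sparse coverage.

5. Weigh the findings together. If you have haze, unchanged tension and no plateau, report probable sedimentation with no evidence of spontaneous adsorption.

This explanation rests on indirect evidence from silica in octanol, and the effect of presaturation is inferred from settling, so set your time limits from step 1. Your particles might still stabilize emulsions, since vigorous mixing can overcome the barrier.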